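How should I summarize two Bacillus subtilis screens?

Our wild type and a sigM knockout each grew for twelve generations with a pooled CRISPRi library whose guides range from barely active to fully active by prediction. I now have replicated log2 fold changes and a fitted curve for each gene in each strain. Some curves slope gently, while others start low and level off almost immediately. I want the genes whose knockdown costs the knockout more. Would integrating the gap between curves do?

That handles the gentle slopes, but it can overlook the curves that start low. Those genes are so sensitive that both strains bottom out with most guides. Any added vulnerability appears only with the least active guides and contributes little to an integral.

Keep your integral, and also subtract wild-type fitted fitness from knockout fitted fitness at zero predicted strength, using fits that are not pinned to zero there. Make a hit list for each measure from 95% intervals that exclude zero, then report everything on either list. Negative differences mark greater sensitivity in the knockout.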